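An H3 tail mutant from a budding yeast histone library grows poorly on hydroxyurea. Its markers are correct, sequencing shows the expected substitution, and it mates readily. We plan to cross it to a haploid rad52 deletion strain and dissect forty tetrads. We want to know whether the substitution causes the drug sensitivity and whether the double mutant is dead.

Mating depends on mating type, so a stock that has doubled its genome can pass all these checks. Two chromosome sets plus the partner's one make three, which segregate unevenly and kill many spores, mimicking synthetic lethality. Therefore, before crossing, measure DNA content by flow cytometry beside known haploids and diploids.

Drug response likewise reflects the whole genome, including unnoticed mutations. To isolate the substitution's contribution, integrate it into a fresh haploid and build a wild type identically. Credit the substitution only if sensitivity recurs in several independent isolates and segregates with it.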